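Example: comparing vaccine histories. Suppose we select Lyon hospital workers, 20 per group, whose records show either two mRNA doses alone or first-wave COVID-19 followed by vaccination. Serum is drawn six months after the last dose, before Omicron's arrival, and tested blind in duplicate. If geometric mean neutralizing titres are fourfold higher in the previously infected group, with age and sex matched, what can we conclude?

Records miss some infections, so a few participants could have been boosted unnoticed after vaccination. Before Omicron, however, infection within six months of vaccination was uncommon, affecting roughly a few percent, or perhaps one person in a group of 20. Even a tenfold boost in one person raises that group's geometric mean by only about 12%. Such cases would also be likelier in the vaccine-only group, narrowing the gap, so they cannot plausibly explain a fourfold difference. We can conclude that, among these workers, infection followed by vaccination is associated with substantially higher neutralizing titres at six months than two doses alone, and report the ratio with its confidence interval.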